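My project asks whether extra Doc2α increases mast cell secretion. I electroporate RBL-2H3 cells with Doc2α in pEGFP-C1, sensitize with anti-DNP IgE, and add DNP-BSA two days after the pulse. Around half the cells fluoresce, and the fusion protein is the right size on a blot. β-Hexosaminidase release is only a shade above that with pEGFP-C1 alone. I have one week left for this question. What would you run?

I would repeat the assay with G418 present for the second day. Your nonfluorescent cells degranulate too, hiding roughly half of any Doc2α effect, and more replicates will not remove that bias. Your vector already confers resistance, and brief selection can leave close to nine in ten survivors expressing it.

On Monday, electroporate at least twice the normal number of cells with Doc2α, empty vector, or Munc13-4 in a resistance vector as a positive control. Leave them in complete medium without G418.

On Tuesday, at 24 hours, add 0.6 mg/ml G418 to all three groups. Keep a spare dish of each untreated.

On Wednesday, at 48 hours, wash away the dead cells. Compare treated and spare dishes by flow cytometry and blot, since this timing has had little independent testing. Replate matched numbers of live selected cells with IgE.

On Thursday, stimulate and calculate supernatant activity as a fraction of supernatant plus lysate activity. Buffer-only release should typically stay below 3%. Trust a negative Doc2α result only if Munc13-4 clearly enhances secretion.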